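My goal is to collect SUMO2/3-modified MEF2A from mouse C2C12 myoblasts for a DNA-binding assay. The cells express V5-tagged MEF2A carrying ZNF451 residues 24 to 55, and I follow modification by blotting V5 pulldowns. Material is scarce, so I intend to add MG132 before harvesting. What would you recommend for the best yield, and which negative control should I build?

Harvest without MG132. Blocking proteasomes can cost you modified protein, probably because other conjugates tie up the SUMO2/3 your module needs. After 24 to 48 hours of expression, lyse cold with 20 mM N-ethylmaleimide, pull down V5, and divide the SUMO2/3 signal by the V5 signal.

Experience across labs is inconsistent and myoblasts may differ, so try the drug against vehicle in spare wells, adopting it only if it helps. Build your control with both SUMO-interacting motifs disabled, as a single mutant may keep working in cells.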